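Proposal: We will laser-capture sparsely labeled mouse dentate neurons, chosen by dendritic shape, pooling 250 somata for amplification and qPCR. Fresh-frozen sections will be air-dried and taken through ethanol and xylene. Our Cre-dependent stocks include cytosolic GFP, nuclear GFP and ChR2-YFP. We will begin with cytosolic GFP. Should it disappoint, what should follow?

Review: Scarce RNA is the obvious concern, but 250 somata suffice with amplification. More important is that selection relies on a signal read after harsh processing. One failure makes all such signals seem hopeless, although physically retained ones often persist. Covalent biotin tags, for instance, still allow protein capture from color-stained tissue that is commonly discarded as spoiled.

Here GFP will vanish, apparently by leaking from freeze-damaged cells. Blaming the solvents would send the applicants to nuclear GFP, needlessly sacrificing the dendrites.

I recommend starting with ChR2-YFP. Fluorophores fused directly to multipass transmembrane proteins still outline somata and dendrites after air-drying, ethanol and xylene. Label about 10% of cells and pilot the complete unfixed workflow. For any aim needing only somata, first test the soluble reporter with tissue embedded fresh and sections kept frozen until rapid dehydration.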